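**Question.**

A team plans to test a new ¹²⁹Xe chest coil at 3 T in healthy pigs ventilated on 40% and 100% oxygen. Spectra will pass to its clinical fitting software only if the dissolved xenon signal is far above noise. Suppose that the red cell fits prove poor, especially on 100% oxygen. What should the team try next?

**Model answer.** Poor coil sensitivity is the obvious worry, but only strong spectra reach the fit.

More telling is that software built for one population is judging another. Its built-in expectations pull answers toward the original population and make normal differences look like faults. In calcium imaging, likewise, amplitude norms from an older indicator can make healthy neurons carrying a faster one seem unresponsive.

Clinical software looks for the red cell peak near the human 218 ppm. Its bounds may exclude the pig peak, and a good coil could take the blame. In pigs, unlike humans, the shift decreases with oxygenation and apparently continues past saturation, from about 208.8 ppm on 40% oxygen to 206.8 on 100%. Extra oxygen therefore carries it further from the expected position.

The team should refit in the time domain, with Lorentzian gas and red cell lines and a Voigt membrane line, using wider bounds and starting values from its own averaged spectra. It should then check that the membrane stays near 197 ppm, and calibrate the expected red cell position against the pigs' arterial oxygen pressure.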